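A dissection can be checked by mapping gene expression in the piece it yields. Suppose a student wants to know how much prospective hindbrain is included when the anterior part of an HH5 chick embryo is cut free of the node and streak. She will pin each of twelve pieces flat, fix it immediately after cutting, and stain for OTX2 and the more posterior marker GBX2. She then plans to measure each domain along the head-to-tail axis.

She can measure the domains directly. Anterior explants of this kind often reverse their forebrain and hindbrain order when cultured for a day, loosely confined, with the midline slot open. Pushing the edges together and confining the tissue tightly is the precaution for such cultures. These pieces, however, go straight into fixative and have no time to grow or fold backwards. Their staining reflects the axis at the moment of cutting. She should record which end is anterior, stain as usual and take the measured positions at face value.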